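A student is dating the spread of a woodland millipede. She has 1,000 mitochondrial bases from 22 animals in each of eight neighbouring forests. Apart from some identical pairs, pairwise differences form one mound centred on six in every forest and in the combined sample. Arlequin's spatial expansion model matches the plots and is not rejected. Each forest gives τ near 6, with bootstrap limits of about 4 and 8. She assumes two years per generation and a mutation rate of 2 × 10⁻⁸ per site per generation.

Question 1. Under what circumstances would an accepted fit be too little to justify a date, and how would she find out?

It would be too little if the differences formed two nonzero peaks. The model allows a peak at zero and one expansion peak, so it can follow the larger of two and still escape rejection. To find out, she fits every polymorphic site with at least ten sequences and overlays the observed and expected curves. She then pools sites that no major barrier separates, because a single site can lose a peak by chance, and checks that pooled peaks recur within sites. Two recurring peaks, or two groups of τ values, would require simulations of one and two expansions before interpretation.

Question 2. What do her observations say about how to proceed?

They support the ordinary analysis. All eight samples are large enough, the same single mound appears in each, and combining them reveals nothing further. The fitted curves leave no peak unexplained, and the forests agree on τ. Identical pairs are expected from recent local ancestry and do not indicate another expansion. She should use τ and its bootstrap interval, with no need to simulate a second event.

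Question 3. What age should she report, and with what uncertainty?

The age in years is τ × g/(2μL), where g is generation time, μ is the rate per site per generation, and L is sequence length. The denominator is 2 × (2 × 10⁻⁸) × 1,000, or 4 × 10⁻⁵. The numerator is 6 × 2, or 12, so the age is about 300,000 years. Substituting 4 and 8 gives limits of roughly 200,000 and 400,000 years. Those limits omit uncertainty in the mutation rate, and a rate ten times lower would make every figure ten times older. She should therefore state her assumed rate and give ranges across forests and credible rates.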